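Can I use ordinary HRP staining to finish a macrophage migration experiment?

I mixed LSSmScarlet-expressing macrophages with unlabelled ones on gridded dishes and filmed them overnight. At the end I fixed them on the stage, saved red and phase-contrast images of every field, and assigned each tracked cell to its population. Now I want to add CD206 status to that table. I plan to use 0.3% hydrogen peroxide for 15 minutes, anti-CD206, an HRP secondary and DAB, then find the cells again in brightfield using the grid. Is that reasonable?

Yes, the ordinary protocol suits this experiment. The time to avoid a peroxidase block is when you still need native fluorescence from a large Stokes shift red protein after staining. Even 0.3% peroxide for 15 minutes at room temperature can wipe out LSSmScarlet's signal, so labelled cells would pass for unlabelled ones. Your red images are already saved and every cell has been assigned. Nothing you have left to measure depends on the protein glowing.

You can proceed as follows.

1. Wash the fixed dishes three times in PBS for 5 minutes each, pipetting gently so that the cells stay in place.
2. Apply 0.3% hydrogen peroxide for 15 minutes at room temperature, then wash again. The step is useful here because macrophages can have peroxidase activity of their own.
3. Block for an hour in 5% normal serum, including 0.3% Triton X-100 if your antibody calls for permeabilisation.
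4. Incubate with anti-CD206 at its validated dilution. Leave the primary out of one spare dish to show the background.
5. Wash, apply the HRP secondary, and wash again. Develop every dish in DAB for the same length of time, then rinse to stop the reaction.
6. Photograph the recorded grid squares in brightfield. Align each picture with its final phase-contrast image, using the grid lines and cell outlines.
7. Score CD206 for each matched cell and add the score to its existing row. Record detached or ambiguously matched cells as missing.

For each population, divide the number of CD206-positive cells by the number successfully matched, and relate staining to migration as you intended. Population identity comes from the saved images throughout, so any loss of red fluorescence in the stained dishes has no effect on your result.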